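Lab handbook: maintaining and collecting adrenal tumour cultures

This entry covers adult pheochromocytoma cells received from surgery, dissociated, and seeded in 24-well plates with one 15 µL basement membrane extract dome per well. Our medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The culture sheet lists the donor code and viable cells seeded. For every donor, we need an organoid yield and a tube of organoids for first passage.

Normally one images and harvests just the dome, but here that can miss the organoids. They may emerge outside it from around day 14, while cells within contract into an organoid-like dense cluster by around day 28.

1. Tile the entire well at 4×, including the dome's depth, on day 0 and weekly. Trace the original dome edge. Support for this pattern is limited, so location needs confirming for each donor.
2. Feed by hand from a clear spot and inspect the removed medium, because outside organoids may be loose.
3. Log outside organoids, inside organoid-like structures and dense clusters separately, so that they are never confused. Keep one size threshold and exclude day 0 aggregates.
4. Calculate organoids per viable cell seeded, with location and day. Omit dense clusters, whose role is unknown.
5. Keep slow plates beyond week six, because first passage can take nine weeks.
6. Save the medium and floor rinse before dissolving the dome, to capture outside growth. Give dense clusters their own tube.
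7. Rescan and compare recovery with the count to reveal losses.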